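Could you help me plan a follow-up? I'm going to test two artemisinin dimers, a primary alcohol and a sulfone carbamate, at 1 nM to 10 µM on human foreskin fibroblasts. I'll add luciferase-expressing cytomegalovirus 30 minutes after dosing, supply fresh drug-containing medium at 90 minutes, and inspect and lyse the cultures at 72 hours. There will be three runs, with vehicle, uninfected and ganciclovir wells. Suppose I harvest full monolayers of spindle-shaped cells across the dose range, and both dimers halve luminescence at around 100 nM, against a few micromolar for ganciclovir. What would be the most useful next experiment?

Any fall in reporter signal raises the possibility that the host cells are dying, so it is worth comparing sizes. To halve luminescence by killing, the dimers would have to remove or disable roughly half the cells at 100 nM, and damage should be obvious at 10 µM, a hundred times higher. You instead have full, spindle-shaped monolayers throughout. Inspection could miss a 10–20% loss or some metabolic slowing, but hardly that much killing. Growth arrest also does little to cell numbers in confluent fibroblasts. General toxicity is therefore an unlikely explanation.

Drug running out could distort the potency, but the amounts are reassuring. Assuming a 96-well format, 200 µl at 100 nM holds 20 pmol, while roughly 20,000 cells occupy about 0.05 µl. Even hundredfold accumulation would remove only a few percent. Losses through binding or breakdown would tend to understate potency, so they would not create your roughly thirtyfold advantage over ganciclovir.

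Timing sets the more relevant limit. Viral DNA synthesis gets going at around 24 hours, and progeny begin to emerge at roughly 72 hours. Your readout thus covers about one cycle, and cannot tell you how much infectious virus is made.

I would treat this as real antiviral activity and next do a virus yield reduction assay. Infect at a multiplicity of about one, use each dimer at 10, 30, 100 and 300 nM and 1 and 10 µM, and keep vehicle and ganciclovir controls. Harvest at 96–120 hours and titrate on fresh fibroblasts, diluting enough to make drug carryover negligible. Viral DNA qPCR on companion wells will show whether the block falls at or before genome replication. I expect yield to fall over a similar concentration range to luminescence, after which a time-of-addition experiment can locate the sensitive stage.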